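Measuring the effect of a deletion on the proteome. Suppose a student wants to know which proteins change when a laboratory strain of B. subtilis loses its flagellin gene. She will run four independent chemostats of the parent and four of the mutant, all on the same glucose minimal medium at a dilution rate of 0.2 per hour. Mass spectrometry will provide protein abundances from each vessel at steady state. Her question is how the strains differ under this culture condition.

Bacterial proteomes need special care when expression is fitted against growth rate. In B. subtilis and E. coli, such slopes often differ between datasets, even in direction, and a general claim requires comparing independent sources. Here, however, every vessel has the same dilution rate. At steady state, growth rate equals dilution rate, so both strains grow equally fast and no growth slope is estimated. An ordinary replicated comparison answers the question.

Begin by confirming that each vessel has reached steady state, with stable cell density and the intended flow. Harvest all cultures in the same way. Randomize the order of sample preparation and injection so that instrument drift is not confused with strain.

Next, identify proteins against one reference and normalize the samples alike, for example to copy fractions. Check that flagellin is absent from the mutant. Examine missing values before taking logarithms, and list separately any protein detected in only one strain, since its fold change would depend on whatever value replaced the zeros.

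For each remaining protein, subtract the parent's mean log₂ abundance from the mutant's. This is the log₂ fold change. Test it with a two-sample or moderated t-test, counting each vessel as one replicate. Repeated injections from a vessel should be averaged first, because they are not independent cultures.

Finally, adjust for the number of proteins tested, for instance with the Benjamini–Hochberg procedure. Report fold changes with confidence intervals and adjusted p-values, and state the medium and dilution rate to which they apply.

Outside growth series and averaged slopes would address a different question. Whatever makes those slopes disagree, this comparison does not use them. The student should run her eight chemostats as designed and draw her conclusions from that experiment.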